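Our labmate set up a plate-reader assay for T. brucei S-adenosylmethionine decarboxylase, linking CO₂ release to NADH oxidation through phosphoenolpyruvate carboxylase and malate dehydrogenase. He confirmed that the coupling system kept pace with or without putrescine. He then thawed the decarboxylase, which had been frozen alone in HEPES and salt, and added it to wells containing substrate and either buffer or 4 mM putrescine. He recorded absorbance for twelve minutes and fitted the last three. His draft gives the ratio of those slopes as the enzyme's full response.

He should repeat the measurement before calling this the full response. Putrescine appears to activate this enzyme slowly, even at 4 mM, and his protein had only twelve minutes of exposure. Fitting the end of the trace does not solve that, because a gradually rising rate can look constant over three minutes. His ratio is probably low by an unknown amount.

The important change is to incubate the decarboxylase in capped tubes for about two hours at 37°C, one with putrescine and one with buffer, before either sees substrate. He should then add fresh, warm coupling reagents and start with substrate, keeping the treated arm at 4 mM. The ratio of the blank-corrected linear slopes gives the stimulation.

The timing rests on a report of maximal activation with unchanged basal activity, so he should confirm it by sampling both tubes at intervals over three hours. The stimulated rate should level off while the control holds steady. If the control declines, he should shorten the incubation to avoid overstating the response.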